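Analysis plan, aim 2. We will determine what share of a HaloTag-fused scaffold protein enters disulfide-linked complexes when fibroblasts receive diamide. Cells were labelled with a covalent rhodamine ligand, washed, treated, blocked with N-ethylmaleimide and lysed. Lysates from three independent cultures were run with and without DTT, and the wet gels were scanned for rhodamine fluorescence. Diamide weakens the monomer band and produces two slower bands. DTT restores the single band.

Most people would begin by dividing the signal in the slower bands by the signal in the whole lane, and that will be our primary analysis.

This calculation can fail on an immunoblot. A reversible oxidative modification may stop an antibody from recognizing protein that still runs at monomer size, so the band fades and returns with DTT without that protein ever joining a complex. Measuring the distribution then requires a diagonal gel, in which the species are separated first and reduced before detection. Our signal, however, comes from a dye attached covalently before treatment and read in the gel. There is no epitope to hide, so the existing scans are sufficient.

We will proceed as follows.

1. We will select scans with no saturated pixels and use the same scanner settings for all lanes being compared.
2. We will draw one region around the monomer and another covering everything above it, including any smear and the well. The same boundaries will apply to every lane, and free dye at the front will be excluded.
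3. We will subtract local background to obtain the monomer signal, M, and the upper signal, U.
4. We will calculate U/(M + U) for each lane. The value for the matching DTT lane will be subtracted, so that material resistant to reduction is not counted as disulfide-linked.
5. We will compare loading-corrected totals with and without DTT. A shortfall without DTT will be flagged, because very large complexes may enter the gel poorly.
6. We will calculate the treated minus untreated difference within each culture, and show all three differences with their mean and standard deviation.

The outcome will be reported as the fraction of labelled scaffold protein migrating in DTT-sensitive complexes.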